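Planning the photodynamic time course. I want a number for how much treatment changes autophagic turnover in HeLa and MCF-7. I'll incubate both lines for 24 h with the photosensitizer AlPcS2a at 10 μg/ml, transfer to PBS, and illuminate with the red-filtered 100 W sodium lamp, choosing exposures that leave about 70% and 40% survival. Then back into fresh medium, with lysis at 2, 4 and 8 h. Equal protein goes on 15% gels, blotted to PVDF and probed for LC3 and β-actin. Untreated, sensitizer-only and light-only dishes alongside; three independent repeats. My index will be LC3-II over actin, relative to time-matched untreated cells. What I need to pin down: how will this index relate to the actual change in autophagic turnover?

I first ask what sets the LC3-II level. It rises when LC3 is lipidated and falls when lysosomes degrade it, so it tracks turnover only if clearance stays roughly constant. Whether that is a serious concern depends on where this photosensitizer acts.

AlPcS2a is amphiphilic, enters by endocytosis and, after 24 hours, sits largely in endosomal and lysosomal membranes. Illumination permeabilises those membranes, which is why it is used for photochemical internalisation, even at exposures most cells survive. At 70% and 40% survival, I would expect substantial loss of lysosomal acidity and hydrolase activity, probably lasting through much of your 2 to 8 hour window. The treatment directly damages the compartment that removes LC3-II, and halving clearance could eventually double the band with no increase in autophagosome formation. Your sensitizer-only and light-only dishes will not reveal this, because the damage needs both.

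I also expect some extra lipidation. Damaged lysosomes trigger lysophagy and can recruit LC3 directly onto their single membranes. Both add to the band, but neither guarantees that any cargo is degraded.

So I expect your index to rise and to overstate turnover, quite possibly pointing in the wrong direction, with degradation falling most at the stronger exposure. No fixed correction will convert it, and the discrepancy may differ between HeLa and MCF-7. I would split every condition, with and without saturating bafilomycin A1 for the final two hours, and compare the LC3-II increments. A high baseline with a reduced increment would indicate impaired clearance. Because bafilomycin also suppresses single-membrane LC3 lipidation, I would take the actual turnover number from a cargo assay, such as HaloTag-LC3 processing or long-lived protein degradation, and follow lysosomal damage with galectin-3 puncta. The present index should be reported only as LC3-II accumulation.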